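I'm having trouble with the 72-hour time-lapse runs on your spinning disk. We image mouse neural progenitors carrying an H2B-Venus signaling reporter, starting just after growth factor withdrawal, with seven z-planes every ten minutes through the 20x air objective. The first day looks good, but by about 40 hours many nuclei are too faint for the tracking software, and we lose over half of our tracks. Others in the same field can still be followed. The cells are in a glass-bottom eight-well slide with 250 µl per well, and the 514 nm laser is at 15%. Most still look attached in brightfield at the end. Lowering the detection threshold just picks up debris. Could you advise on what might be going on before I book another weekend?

My best bet is that the reporter is really switching off. Growth factor withdrawal pushes progenitors to differentiate, and if your pathway shuts down, the stable H2B-Venus already made fades over a day or two through division and turnover. That would explain why some neighbors stay bright, and it means you may be selectively losing your most interesting cells.

Photobleaching comes next, although it should dim all nuclei by a similar proportion. Focus drift or cells moving out of the stack is third.

Before booking, I would do the following:

1. Check your existing stacks. If faint nuclei are blurred or brightest in an end plane, use hardware autofocus, widen the z-range and let the slide equilibrate on the stage for an hour.
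2. Withdraw growth factors from a slide kept in the incubator, leaving them in a control well, and image once at 48 hours with Hoechst. Faint Venus in healthy nuclei only after withdrawal points to biology.
3. Take 240 stacks back to back on a spare field, matching your 40-hour light dose. If the signal falls substantially, reduce the power or exposure, bin 2x2 and try five planes over the same depth.

If it is biology, track on an independent nuclear marker and just measure Venus within those masks. Constitutive H2B-mCherry or H2B-miRFP670 is best. A low dose of SPY650-DNA is quicker, but check that it doesn't affect division or survival. Image the marker every ten minutes and Venus every 30 to 60, which is plenty for such a stable reporter.

For the next run, include a well with growth factors and some positions imaged only at the start and end. Use 350 to 400 µl per well, fill spare wells with PBS and check the humidifier, since evaporation matters over three days. Keep your current movies too, as the intensity traces before each track ends may already show when cells switch off.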